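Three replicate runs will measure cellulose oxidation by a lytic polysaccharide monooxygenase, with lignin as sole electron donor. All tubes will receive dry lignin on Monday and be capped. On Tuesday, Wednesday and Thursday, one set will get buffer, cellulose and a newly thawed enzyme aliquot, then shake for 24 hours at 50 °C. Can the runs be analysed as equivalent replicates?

Repeated thawing could weaken the enzyme, but each run has its own aliquot.

The tubes do wait for unequal periods, and ingredients that react during storage can turn replicates into a time course. Lignin held with cellulose in warm buffer for a day can subsequently give less oxidized sugar. That effect is unexplained and varies between laboratories, so check any wet hold against fresh assembly.

These tubes, however, contain only dry powder while they wait. The lignin meets buffer and cellulose when it meets the enzyme, so Thursday's mixture is as newly made as Tuesday's. Keep the schedule, add the remaining components together each day, and report the mean and spread of the three blank-corrected yields.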